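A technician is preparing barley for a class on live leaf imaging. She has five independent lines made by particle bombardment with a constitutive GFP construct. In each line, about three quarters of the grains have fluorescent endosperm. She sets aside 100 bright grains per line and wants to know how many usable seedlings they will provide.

1. The usual forecast is one fluorescent seedling per bright grain. Why can it fail?

Endosperm can express an insert that stays silent in the seedling. Bombarded wheat falls short by roughly a tenth, and sometimes entirely. Barley's rate may differ.

2. Does her 3:1 ratio protect her?

No. It describes endosperm alone and cannot show that the tissues agree.

3. What should she measure?

For every line, she should germinate embryo halves of individually scored grains. If a bright grains give glowing seedlings and b give dark ones, she can expect 100 × a/(a+b), assuming full germination.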